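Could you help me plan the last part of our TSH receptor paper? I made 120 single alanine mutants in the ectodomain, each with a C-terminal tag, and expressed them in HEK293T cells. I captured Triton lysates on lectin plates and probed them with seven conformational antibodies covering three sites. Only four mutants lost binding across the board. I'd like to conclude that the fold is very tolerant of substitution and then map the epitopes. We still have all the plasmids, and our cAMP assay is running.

All your evidence for folding comes from receptor that was dissolved in Triton and selected by a lectin. That treatment may change which epitopes are exposed or which molecules get measured. In a sensitive region, many times more mutants can look misfolded when tested in membranes, so the 116 that passed are the ones that most need another look.

1. Titrate antibodies and lysate against wild type into the linear range. Redo any saturated plates, since excess reagent can conceal partial losses. Titrate separately for flow cytometry, aiming for more than five times background.
2. Transfect the library again and run all seven antibodies on fixed, permeabilized cells, with replicates. This is the experiment your conclusion depends on. If you have to sample, include ELISA-positive mutants at conserved and buried positions.
3. For each assay, calculate 100 × (mutant − mock)/(wild type − mock). Put aside mutants whose tag signal is below about 40% of wild type.
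4. Flag possible global misfolding wherever all seven antibodies are below 50%, using that rule for both assays.
5. Label each mutant as retained in both, impaired in both, or format-dependent, and compare structural regions. Use the replicates to discount scatter around the cutoff.
6. Take real disagreements to surface staining or your cAMP assay. Lost signaling shows that a residue matters, although it does not prove misfolding.
7. Map epitopes among unflagged mutants. Require less than 25% binding for the test antibody and more than 75% for noncompeting controls, then check the structure for residues that merely support a site from behind.

Your assays may largely agree. The evidence for big discrepancies is limited, so you cannot estimate the cell result by scaling up your four failures. Flow can also miss epitope residues that ELISA detects. Until you have both datasets, write that the mutants retained antibody binding after solubilization and lectin capture, and leave tolerance undecided.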